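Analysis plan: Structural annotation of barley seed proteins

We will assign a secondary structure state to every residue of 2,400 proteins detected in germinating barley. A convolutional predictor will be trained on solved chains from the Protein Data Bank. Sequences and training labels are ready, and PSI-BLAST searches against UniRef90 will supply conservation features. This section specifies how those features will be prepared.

The usual choice would be a sigmoid-scaled third-round profile. However, later rounds admit distant relatives that probably blur local structure, costing roughly one or two accuracy points by round 3 and more afterward. We will therefore save the profiles built from the hits of rounds 1 and 2 and join their 40 log-odds columns to the one-hot sequence. Scores will stay raw, preserving differences among strong values for a possible slight gain. Because findings vary between laboratories, we will check this input against the usual one on validation chains, using several seeds.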